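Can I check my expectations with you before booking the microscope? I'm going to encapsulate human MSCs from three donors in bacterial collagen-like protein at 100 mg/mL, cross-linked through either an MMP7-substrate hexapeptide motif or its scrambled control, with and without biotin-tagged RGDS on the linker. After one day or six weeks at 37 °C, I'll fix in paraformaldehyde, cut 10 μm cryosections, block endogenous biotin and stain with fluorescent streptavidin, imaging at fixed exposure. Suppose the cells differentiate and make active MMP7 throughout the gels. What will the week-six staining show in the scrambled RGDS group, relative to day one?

Losing signal would require the tag to detach and diffuse out, so I first wondered whether MMP7 could cut the scrambled linker or backbone. At 100 mg/mL, your protein is roughly 2 mM, with RGDS perhaps 1 mM. Assuming roughly 1–10 nM active enzyme cutting a good substrate once per second, six weeks allows about 4–40 mM of cleavage, enough to strip the cleavable gels. Scrambling plausibly slows that a hundredfold or more, giving a few percent loss, or about a third at the pessimistic end. The folded triple helix is also a poor MMP7 substrate, so wholesale loss is unlikely.

The stain could also run out. A section 5 mm across would hold roughly 200 pmol of biotin, whereas 100 μL of streptavidin at 10 μg/mL offers roughly 70 pmol of sites. Brightness may therefore be insensitive to partial loss. That limits claims about percentage retention, but still distinguishes retained from largely removed RGDS.

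I expect the scrambled RGDS gels to remain brightly and broadly stained at week six, close to day one, perhaps with darker pockets where cells have deposited matrix. The cleavable RGDS gels should fade, and untagged gels should stay near background.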